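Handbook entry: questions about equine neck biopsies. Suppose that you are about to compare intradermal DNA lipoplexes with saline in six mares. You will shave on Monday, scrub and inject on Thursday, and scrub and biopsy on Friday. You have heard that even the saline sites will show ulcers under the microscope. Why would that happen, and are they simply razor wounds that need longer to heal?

The preparation causes them. Healthy horse skin develops microscopic ulcers when shaved and scrubbed, even if no needle touches it. Whether they are lingering razor injuries or fresh scrub damage remains unsettled, so extra healing time cannot be counted on.

1. Before dosing, follow your Monday-to-Friday timetable on uninjected patches in two or three mares. Include untouched, shaved-only, clipped-and-scrubbed, and shaved-and-scrubbed skin, to see which handling the ulcers accompany.
2. Read coded H&E slides, because outward appearance cannot confirm that the epidermis is whole.
3. Try shaving just before biopsy as the first remedy, or milder antisepsis if the damage tracks the scrub. Inspect sections again, since neither change is proven.
4. Prepare each mare's opposite-side saline site and an uninjected patch exactly like her treated sites, lidocaine included, so that all carry the same handling injury.
5. Blame the lipoplexes only for ulceration beyond that in the controls. Damaged controls could conceal an effect, so when they score about the same as treated sites, withhold any claim of epidermal safety.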